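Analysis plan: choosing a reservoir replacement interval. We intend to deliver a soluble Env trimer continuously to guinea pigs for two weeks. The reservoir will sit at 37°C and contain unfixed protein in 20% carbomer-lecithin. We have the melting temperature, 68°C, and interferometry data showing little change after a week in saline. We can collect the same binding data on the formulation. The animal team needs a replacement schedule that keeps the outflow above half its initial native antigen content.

The interval will come from measurements in the actual mixture. Saline data would suggest weekly replacement, yet carbomer-lecithin can leave no detectable binding after three days, so much of each week could deliver degraded protein.

We will sample at 0, 2, 6, 12, 24, 48 and 72 hours. Apex and CD4-binding-site retention will each be calculated as 100 × response / untreated starting response, within the linear range and after blank subtraction. Both are expected to collapse together, so we will not use their ratio or assume a surviving monomer pool. Native gels will check integrity, which absent open-form binding cannot establish.

The replacement interval will be the last sampled time at which both retentions exceed 50% and the trimer band remains distinct. If that is impractically short, we will run seven-day tests of glutaraldehyde-fixed trimer and of saponin complexes. Unfixed trimer retains about half its binding for a week in saponin, making weekly replacement borderline.

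These expectations come from few trimers, so our own curve will govern. It describes reservoir contents and cannot establish whether immunization will succeed.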